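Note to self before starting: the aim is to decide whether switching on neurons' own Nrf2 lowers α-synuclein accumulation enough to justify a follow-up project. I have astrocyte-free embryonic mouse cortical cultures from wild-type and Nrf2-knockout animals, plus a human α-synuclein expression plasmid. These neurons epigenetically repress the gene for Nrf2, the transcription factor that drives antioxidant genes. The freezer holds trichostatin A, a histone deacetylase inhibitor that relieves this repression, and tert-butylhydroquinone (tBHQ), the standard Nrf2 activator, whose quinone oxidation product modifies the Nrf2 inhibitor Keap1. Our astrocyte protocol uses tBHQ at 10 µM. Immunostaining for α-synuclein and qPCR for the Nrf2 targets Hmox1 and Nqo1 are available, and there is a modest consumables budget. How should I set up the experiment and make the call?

The natural design crosses trichostatin A with tBHQ in both genotypes and credits Nrf2 if α-synuclein ends up lower only in doubly treated wild-type neurons. The question is whether that pattern could arise without Nrf2 doing anything useful to α-synuclein.

Astrocytic Nrf2 is excluded by the cultures. Trichostatin A has broad effects and commonly alters plasmid expression, but comparison against trichostatin A alone within each genotype covers most of that.

A direct chemical effect of tBHQ seems at first to be covered by the knockout. However, its active form is a quinone, and quinones are known to modify α-synuclein and change its aggregation. Nrf2 induces Nqo1 and glutathione synthesis, which reduce and conjugate quinones. The same 10 µM could therefore mean different reactive exposures in the two genotypes. A staining difference might reflect Nrf2 changing the handling of the drug, while passing both the knockout test and the qPCR check. This is a risk of unknown size, but none of those arms would expose it, and a dose tolerated by astrocytes offers little reassurance for poorly defended neurons.

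The budget is therefore best spent replacing tBHQ with a non-electrophilic blocker of Keap1 binding to Nrf2, such as KI696. Another electrophile would retain much of the ambiguity.

Transfect both genotypes and give vehicle, trichostatin A, the blocker, or both, at doses that induce Hmox1 and Nqo1 in wild-type cells. Use at least three independent preparations and score α-synuclein per neuron blind. Because reduced plasmid output or death of heavily expressing cells would also lower staining, cotransfect a fluorescent marker driven by the same promoter to follow expression and surviving cell number.

The follow-up is justified if adding the blocker induces the targets and reproducibly lowers α-synuclein relative to trichostatin A alone by a preset margin, perhaps a quarter, in wild-type but not knockout neurons, with the marker preserved. That would be fairly convincing. Failed induction leaves the idea untested, while good induction without lowering is grounds to shelve the project.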